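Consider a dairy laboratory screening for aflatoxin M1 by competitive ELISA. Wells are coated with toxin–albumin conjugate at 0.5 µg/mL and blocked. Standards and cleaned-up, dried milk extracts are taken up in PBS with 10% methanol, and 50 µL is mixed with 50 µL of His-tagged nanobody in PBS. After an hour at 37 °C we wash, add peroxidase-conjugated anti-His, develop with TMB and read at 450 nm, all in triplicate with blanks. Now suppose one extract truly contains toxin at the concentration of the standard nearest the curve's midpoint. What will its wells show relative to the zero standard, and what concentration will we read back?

Free toxin competes with the coated conjugate for the nanobody, so the more toxin we add, the less nanobody remains after washing and the less color we get. We might wonder whether the methanol weakens that binding. However, mixing equal volumes brings it down to 5%, which nanobodies generally tolerate well. Standards and extracts also contain the same amount, so any small shift in affinity is already built into our curve and will not bias the reading. Cleanup and drying leave the extract in essentially the same medium as the standards, and both undergo the same twofold dilution in the well, so we need no correction for that step.

We therefore expect the extract's wells to match those of the midpoint standard, at roughly half the blank-corrected absorbance of the zero standard. Because this is the steep, most precise part of the curve, we will read back that standard's concentration, the true value for the extract, within ordinary replicate error.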